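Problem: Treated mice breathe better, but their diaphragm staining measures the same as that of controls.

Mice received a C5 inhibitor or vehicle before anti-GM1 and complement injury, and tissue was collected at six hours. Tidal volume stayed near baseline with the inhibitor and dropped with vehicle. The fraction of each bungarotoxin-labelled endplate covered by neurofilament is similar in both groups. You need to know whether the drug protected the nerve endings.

Likely cause: Damaged neurofilament has broken apart without being cleared. The pieces still cover the endplate, so an area measurement treats them as surviving nerve.

Remedy: Reanalyse for branch continuity. Set criteria from injured and uninjured reference tissue, then blind the images and choose at least 100 endplates per mouse from the bungarotoxin channel. Record terminals as normal when branches are continuous, fragmented when staining is disconnected or punctate, and absent when it is at background. Verify breaks in the z-stack.

Use 100 × normal / total scored as each mouse's main result. Count fragments as injured however much area they occupy. Show all three classes, and disclose that you adopted this scoring after the coverage analysis.

Checks: Healthy tissue should score almost entirely normal, a second blinded observer should agree, and antibody deposition should match between groups. Compare the scores with membrane attack complex staining and breathing.

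Limits: This explanation rests on little evidence, so confirm that your own images show fragments. They do not prove lasting denervation.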